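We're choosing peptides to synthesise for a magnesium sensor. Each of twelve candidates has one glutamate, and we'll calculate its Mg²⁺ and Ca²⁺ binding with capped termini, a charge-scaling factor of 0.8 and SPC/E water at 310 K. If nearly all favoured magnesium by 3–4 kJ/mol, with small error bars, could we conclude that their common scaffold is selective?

The scaffold isn't all that those calculations share. Each also judges two different competitors at a single setting. When competitors have different working ranges, the one nearer that setting gets a head start, and repetition merely reproduces it. People screening RNA-making enzymes face this when they use the standard enzyme's alkaline buffer, in which a good candidate that prefers mild acidity looks weak.

Your equivalent of the buffer is the factor of 0.8. It is acceptable for Mg²⁺ but can underbind Ca²⁺ at a carboxylate, probably because it removes too much of the charge that coordinated calcium really keeps. Even plain acetate acquires a magnesium preference of about the size you describe. You might synthesise twelve peptides with no useful selectivity.

Give each ion its own calibration before drawing up the shortlist. Simulate both with acetate, trying 0.80 for the magnesium system and 0.85 for the calcium system, with the partner scaled too and no net charge. Adjust either factor if its standard binding free energy misses the experimental range. Then run the peptides with those values, list acetate's selectivity alongside theirs, and advance only those that clearly beat it.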